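How much does a refrigerator really stop? I've been reading that concentrated oxygen-bound haemoglobin, dialysed cold overnight without a reducing agent, can stop binding a real partner. It probably generates reactive oxygen that damages the binding surface.

Cattle neutrophils fare badly too. These short-lived white cells start programmed death within hours in chilled blood, so an evening assay understates their morning health. Both samples seem to bring their own means of change into storage.

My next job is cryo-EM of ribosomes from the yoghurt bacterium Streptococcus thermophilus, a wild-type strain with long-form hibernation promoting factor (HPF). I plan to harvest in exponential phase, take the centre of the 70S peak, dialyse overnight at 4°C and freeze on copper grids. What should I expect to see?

I too have a cold wait between isolation and measurement, so I may end up observing a later state. My single ribosomes stand where the fresh protein and living cells did, but their likely change is pairing. One carrying an HPF dimer could recruit a second, and I might wrongly blame sloppy fraction collection.

In Lactococcus lactis, even exponential 70S fractions can be full of real 100S dimers after dialysis, probably by that route. I can only suspect it in my species, but I'll plan for a mixture. I'll hand-count dimers (D) and monomers (M), confirm consistent 30S–30S contacts, and report 2D/(2D+M) as the paired fraction on the grid. Since the responsible step is unknown, hurrying may not help. Any dimer-free control will come from an HPF deletion strain.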